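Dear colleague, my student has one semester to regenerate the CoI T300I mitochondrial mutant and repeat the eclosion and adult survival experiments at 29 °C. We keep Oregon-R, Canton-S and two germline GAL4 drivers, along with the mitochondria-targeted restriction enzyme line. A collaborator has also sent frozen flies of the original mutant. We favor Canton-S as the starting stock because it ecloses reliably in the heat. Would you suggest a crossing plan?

Let the frozen flies decide your starting stock. Good eclosion is no guide, because T300I depends on a mitochondrial variant that does nothing noticeable alone. With leucine at CoIII position 109, it blocks eclosion and kills adults within five days at 29 °C. With the more widespread proline, your student would get healthy mutants.

Begin by sequencing the entire mtDNA coding region from the frozen sample and all four candidate cultures. Select the nearest match with homoplasmic leucine 109, whatever its label says. If none qualifies, request the original parent stock before crossing anything.

If a driver qualifies, mate its virgin females to the enzyme males and recover resistant lines from their daughters. If another stock qualifies, use its females and bring in both transgenes through males in successive crosses.

Check the recovered lines for homoplasmic T300I and leucine 109. Retain the donor or a silent mutant as the control, and backcross all lines to males of one stock. Commit to the full experiments only after a small test at 29 °C shows the expected deaths.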